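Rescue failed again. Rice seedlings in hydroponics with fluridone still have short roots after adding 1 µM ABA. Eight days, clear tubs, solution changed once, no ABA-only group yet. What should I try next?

Run a lower ABA dose series, with and without fluridone. ABA at 1 µM can itself inhibit rice roots, so you may be swapping deficiency for excess. Try 0, 0.01, 0.1 and 1 µM with matched solvent and three small containers per treatment. If 1 µM alone shortens roots and a lower dose rescues, you overshot.

The next suspect is bleaching. Fluridone removes carotenoids, and ABA cannot restore photosynthesis, so white seedlings may be beyond rescue by day eight. Measure each root at the start and after two and three days, while seed reserves still support growth, and use the lowest fluridone dose that clearly slows elongation.

ABA may also be disappearing between changes through light exposure and microbial breakdown. Wrap the tubs in foil, renew the solution every one to two days, and hold the pH near 5.5 to 5.8. Add ABA together with fluridone from the outset.

If no dose helps, repeat for three days in darkness to remove photodamage. Rescue there points to bleaching as the obstacle. Continued failure suggests ABA loss is not the whole explanation, which you could check with an ABA biosynthesis mutant.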